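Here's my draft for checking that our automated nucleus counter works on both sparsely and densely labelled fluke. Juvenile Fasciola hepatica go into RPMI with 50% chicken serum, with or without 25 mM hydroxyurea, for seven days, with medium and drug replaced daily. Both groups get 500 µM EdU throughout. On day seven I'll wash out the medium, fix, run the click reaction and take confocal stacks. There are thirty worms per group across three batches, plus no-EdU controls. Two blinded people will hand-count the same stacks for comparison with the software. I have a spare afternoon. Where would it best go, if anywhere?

The comparison that matters is between software and people looking at identical stacks, so the biology only has to supply images with few labelled nuclei and images with many. Seven days of EdU in serum-supported, growing juveniles should accumulate labelled stem cells and their descendants, while hydroxyurea should hold that accumulation down.

I do wonder whether the usual logic of hydroxyurea survives such long labelling. It starves replication of nucleotides, and stalled cells can still incorporate a little EdU, so treated worms may contain some faint positive nuclei. But those cells should divide very little, whereas untreated cells keep adding labelled daughters. The contrast in density should remain, and faint nuclei are a fair test for a counter. Daily replacement deals with the drug decaying in warm medium.

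Washout could be a trap, because arrested cells can resume replication once the drug is gone. That would matter if an EdU pulse or a recovery period followed. Here the label and drug leave together and fixation comes next, so there is little opportunity for a burst of new labelling. The same washes and fixation separate the drug and serum from the click chemistry.

The EdU concentration would be worrying in a mammalian monolayer, where much less can disturb the cell cycle over several days. An intact fluke in half serum is a different uptake problem, though I cannot exclude some slowing of growth. That would complicate a measurement of normal proliferation, but it would not invalidate agreement between counts of the same image. The hand counts will also show exactly what range of densities was tested.

As for the images, autofluorescence could be mistaken for nuclei, which the no-EdU worms will reveal. Touching nuclei could be merged in crowded regions, which is precisely the failure this exercise should expose, and two blinded counters will show how much ambiguity humans face there. Thirty worms per group over three batches gives reasonable variation in staining and anatomy.

I don't see an extra experiment that would change the design. Run it as drafted and keep the afternoon.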